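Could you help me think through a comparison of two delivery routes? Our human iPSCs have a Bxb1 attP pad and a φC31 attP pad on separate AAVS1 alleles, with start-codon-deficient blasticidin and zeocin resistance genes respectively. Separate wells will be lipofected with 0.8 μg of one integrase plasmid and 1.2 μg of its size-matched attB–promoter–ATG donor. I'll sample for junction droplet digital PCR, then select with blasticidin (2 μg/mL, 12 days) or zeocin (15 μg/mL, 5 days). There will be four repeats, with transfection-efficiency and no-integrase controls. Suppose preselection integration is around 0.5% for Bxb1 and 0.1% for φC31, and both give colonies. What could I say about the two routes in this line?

With both pads in every cell, I first wonder whether either integrase could use the other's sites. Bxb1 and φC31 recognise distinct sequences and are effectively orthogonal, so crossover should be far too rare to explain a fivefold gap. φC31 can use genomic pseudo-sites, but a promoter–ATG donor landing there gives neither the intended junction nor a resistance gene.

Next I consider what the handling does. Lipid and plasmid DNA stress iPSCs, but the loads match and delivery is monitored. Leftover donor lacks the pad junction, and the no-integrase wells reveal assay background.

The drugs are less equivalent. Blasticidin blocks translation, whereas zeocin breaks DNA and can damage even resistant cells, and their schedules differ. That could appreciably alter colony yield and quality, but cannot affect DNA sampled beforehand.

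I would therefore say that both routes yield selectable cells, and that Bxb1 gives about five times more on-target integration in this line under these conditions, making it my first choice. That compares the routes as built, including integrase expression and pad, rather than intrinsic enzyme activity. I would take the ratio from droplet PCR rather than colony counts, and confirm the junctions in any clones I kept.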